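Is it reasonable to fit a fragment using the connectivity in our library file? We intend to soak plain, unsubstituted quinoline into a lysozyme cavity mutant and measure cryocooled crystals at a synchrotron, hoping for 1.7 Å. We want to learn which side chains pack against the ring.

Diffraction data come from the molecules present during exposure, which can differ from those pipetted into the drop. That matters for quinoline N-oxides, whose oxygen can appear on a ring carbon and should be located from omit density. Your fragment is quinoline itself, so it has no N-oxide oxygen to move and needs no comparison of those isomers. Generate restraints from the library file, fit the ring into the difference density, check its orientation and refine normally. Use the supplied connectivity and measure your packing contacts from that model.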